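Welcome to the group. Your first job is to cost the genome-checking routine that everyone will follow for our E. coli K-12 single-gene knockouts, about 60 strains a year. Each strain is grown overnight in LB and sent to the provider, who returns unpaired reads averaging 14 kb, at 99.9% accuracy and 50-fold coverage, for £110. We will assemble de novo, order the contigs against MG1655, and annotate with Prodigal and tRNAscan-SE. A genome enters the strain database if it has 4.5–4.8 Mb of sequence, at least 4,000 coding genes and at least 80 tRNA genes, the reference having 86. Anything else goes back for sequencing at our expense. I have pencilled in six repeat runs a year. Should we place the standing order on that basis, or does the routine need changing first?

The repeat budget depends on whether a sound strain could fail thresholds derived from a finished reference genome. A fresh assembly can fall short of its reference by collapsing repeats, and this matters for the tRNA count because many tRNA genes lie in tandem clusters or within the seven rRNA operons. Those operons are only about 5 to 6 kb long, however, so reads averaging 14 kb at 50-fold coverage will span them many times with unique sequence on either side. Pairing is unnecessary, and most assemblies should yield a single chromosome with essentially all 86 tRNA genes.

Sequencing errors could also distort the annotation by introducing frameshifts. With 99.9% read accuracy at this depth, the consensus should contain very few. The reference is curated whereas these genomes will be annotated automatically, but Prodigal typically finds about 4,300 coding genes in K-12, comfortably above the cutoff.

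The strains themselves differ from MG1655 by a deletion, perhaps a marker, and any changes in their parent. A single knockout alters only a kilobase or two of a roughly 4.64 Mb genome, and common parents such as BW25113 sit well inside the size window. Ordering against MG1655 will not remove sequence provided unplaced contigs are retained, and it should rarely be needed. Growth in LB can raise coverage near the replication origin, but overnight cultures have largely stopped replicating, so that is no threat either.

Nothing in the routine therefore predicts systematic rejection. Repeats should come from occasional poor DNA preparations, contamination or failed libraries, for which 10% is a reasonable allowance, although not a measured rate. The thresholds do measure only completeness, and an unmodified parent would pass them, so the intended deletion should be confirmed in each assembly before entry. That requires no extra sequencing.

The standing order should be placed as proposed, for 60 runs at £6,600 and six repeats at £660, totalling £7,260 a year. Confidence is high that sound strains will pass, and moderate that six is close to the eventual number of repeats.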